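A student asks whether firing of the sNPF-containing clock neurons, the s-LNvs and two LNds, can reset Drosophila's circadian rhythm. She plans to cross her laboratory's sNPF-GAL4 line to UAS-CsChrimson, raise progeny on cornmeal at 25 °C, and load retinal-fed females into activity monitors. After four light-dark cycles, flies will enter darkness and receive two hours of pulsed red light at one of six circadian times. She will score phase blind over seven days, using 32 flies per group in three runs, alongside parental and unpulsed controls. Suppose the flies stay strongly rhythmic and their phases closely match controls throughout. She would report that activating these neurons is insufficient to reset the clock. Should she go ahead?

An unchanged phase tells us about these neurons only if the pulse made them fire more than they otherwise would. Red light penetrates the cuticle reasonably well and barely engages cryptochrome. It can reach the clock through the eyes, but pulsed parental controls cover that. The monitors' infrared beams should be too far red to drive CsChrimson, and six circadian times make it unlikely that we sampled only an insensitive phase.

The entrainment light has a second effect, however. CsChrimson responds across much of the visible spectrum, so ordinary white light could stimulate retinal-fed flies for four days before the test. That might cause adaptation, while also degrading retinal in the food. Strong rhythms argue against serious damage to the clock, but they cannot show that the neurons still respond. Two hours of pulsing could also lose effectiveness through desensitisation or depolarisation block.

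Then we have the driver. Neurons that contain sNPF do not necessarily express a particular sNPF-GAL4 line, because an insertion or promoter fragment may capture only part of the native pattern. Nothing stated shows that this line reaches the s-LNvs and the two LNds. It probably also labels many other cells, including mushroom body neurons, whose activation could oppose a shift. Even an obvious behavioural response to the pulse could come entirely from those cells. Failed stimulation would give exactly the supposed result, and none of her controls distinguishes it from a true negative.

I would have her hold the claim until she makes two checks. She should confirm CsChrimson expression in both target groups, using PDF and a clock protein as markers. She should also confirm by calcium imaging that they respond early and late in the pulse, after the same feeding and entrainment. If both pass, she can report that this stimulation of sNPF-GAL4 neurons, including those clock cells, produced no detectable reset. I am confident that the present design risks a false negative, though her conclusion may prove right.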